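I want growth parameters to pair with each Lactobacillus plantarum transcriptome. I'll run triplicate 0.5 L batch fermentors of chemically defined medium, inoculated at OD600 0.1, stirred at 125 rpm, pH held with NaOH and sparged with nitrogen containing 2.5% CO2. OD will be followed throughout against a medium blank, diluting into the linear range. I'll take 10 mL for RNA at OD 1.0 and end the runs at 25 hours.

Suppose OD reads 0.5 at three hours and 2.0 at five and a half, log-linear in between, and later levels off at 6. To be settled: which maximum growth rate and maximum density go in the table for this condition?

Within its linear range, OD600 is proportional to biomass concentration. During exponential growth, the slope of ln(OD) against time gives the maximum specific growth rate, and the later plateau gives the maximum density.

Here OD rises fourfold in 2.5 hours, so the rate is ln(4)/2.5 = 0.55 per hour, a doubling time of 75 minutes. Growth from 0.1 to 0.5 over the first three hours gives about 0.54 per hour, in close agreement.

Could taking the RNA sample within that window alter either figure? Removing 10 mL takes 2% of a mixed culture, with cells and medium leaving together, so cell and nutrient concentrations stay the same while pH control and sparging continue. The curve also remains log-linear through OD 1.0, where the sample is taken. The withdrawal needs no correction.

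The table gets **a maximum growth rate of 0.55 per hour and a maximum OD600 of 6**, each calculated per fermentor and reported as the mean and standard deviation of the three runs.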